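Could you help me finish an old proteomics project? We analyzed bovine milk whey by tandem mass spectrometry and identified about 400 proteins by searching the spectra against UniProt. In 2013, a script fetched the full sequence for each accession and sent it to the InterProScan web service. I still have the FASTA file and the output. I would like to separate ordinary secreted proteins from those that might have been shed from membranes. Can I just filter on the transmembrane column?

Please regenerate that column first. Your identification workflow made every query an exact copy of a UniProt entry, and around 2013 the service could drop transmembrane predictions for precisely those queries without warning. This was put down to licensing, probably because recognized sequences were served stored matches that excluded TMHMM. Your filter could therefore discard the very proteins you want.

1. Mark every old transmembrane negative as undetermined, and distrust blank SignalP fields too. Keep the domain annotations.

2. Run TMHMM and SignalP directly on your FASTA file. This is the step that matters most, and it replaces the doubtful columns.

3. If you are confined to InterProScan, switch off precalculated lookup and, for a local installation, verify that both predictors are installed. Failing that, change one residue in a copy of each sequence, since a new header leaves it recognizable. Choose a conservative swap, such as aspartate to glutamate, clear of the termini, hydrophobic segments and catalytic motifs. Log the edits and use the originals for everything else, especially spectrum searches.

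4. Submit a known membrane protein from UniProt twice, once intact and once with such a swap. If only the edited version shows helices, your setup has the problem. The evidence for this behavior is limited and versions may differ, so let this control decide whether you need the workaround.

5. Compare the ends of your sequences with homologs and transcripts. A database fragment may lack its anchor.

6. Examine where each helix lies. In whey, many N-terminal hits will be signal peptides. A C-terminal helix beyond the catalytic or other extracellular domain supports anchoring and makes the protein a candidate for shedding.

List a protein as predicted soluble only once you know that the predictor examined its complete sequence and found no anchor.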